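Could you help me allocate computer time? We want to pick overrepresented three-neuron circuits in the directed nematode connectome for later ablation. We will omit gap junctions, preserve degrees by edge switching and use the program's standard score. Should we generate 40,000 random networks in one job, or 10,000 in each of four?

What matters is how many separate chances the answer gets to differ. A huge sample can contain little independent information when its members have a common origin. PCR on long DNA repeats gives peaks that shift between reactions despite thousands of input genomes, possibly because few templates amplify.

Likewise, each switched network descends from its predecessor, and a job may explore only a narrow range. That tends to exaggerate significance, which could send you off ablating an unremarkable circuit.

Take the four jobs, with different seeds, because runs of 10,000 can disagree by many orders of magnitude in p. Save every network's counts, and compare means, spreads and verdicts. If they conflict, switch more before and between samples. The standard score may also test a circuit's share of all connected triads, which can contradict its count. Decide which you want now, calculate both, and ablate circuits whose enrichment recurs in every job.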